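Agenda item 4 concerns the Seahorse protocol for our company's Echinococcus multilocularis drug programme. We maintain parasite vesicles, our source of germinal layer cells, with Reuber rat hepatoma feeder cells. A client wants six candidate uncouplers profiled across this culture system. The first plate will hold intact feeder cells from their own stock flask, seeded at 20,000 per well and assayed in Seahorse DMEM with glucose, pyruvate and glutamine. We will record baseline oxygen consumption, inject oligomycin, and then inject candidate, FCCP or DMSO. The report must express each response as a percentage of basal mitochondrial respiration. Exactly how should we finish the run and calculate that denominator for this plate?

Your denominator depends on separating mitochondrial oxygen consumption from everything else the well consumes. Rotenone with antimycin A normally does that, provided the two really shut down the respiratory chain in the cells being measured.

The strongest reason to doubt this would be the parasite. Echinococcus has rhodoquinone-linked fumarate respiration, and inhibitor behaviour in mammalian cells cannot simply be assumed for it. However, this plate holds rat hepatoma cells from their own stock flask, so there is no evident route for parasite material to enter. Their respiratory chain is the ordinary mammalian one, and your medium supplies suitable fuels. Liver-derived cells may have appreciable oxidase activity outside mitochondria, but that is exactly what the final subtraction removes.

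The earlier injections should not undermine that endpoint. Oligomycin leaves proton leak running, so its plateau cannot serve as zero, whereas blocking complexes I and III stops electron flow however strongly the membrane has been uncoupled. A candidate could conceivably consume oxygen by redox cycling, but nothing you describe suggests that chemistry, and it is no reason to redesign the run.

Differences in attachment across wells seeded at 20,000 cells largely cancel when each well is compared with its own baseline. That baseline precedes all compounds, and the DMSO wells already show any solvent effect or drift. Three injections also fit comfortably within the four ports.

Finish by injecting rotenone plus antimycin A, each at 0.5 µM final, and take three measurements. For each well, basal mitochondrial respiration is the last reading before oligomycin minus the lowest reading after rotenone/antimycin A. Subtract that same residual from the reading after candidate, FCCP or DMSO, divide by the denominator and multiply by 100. I am confident the standard method suits this plate.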